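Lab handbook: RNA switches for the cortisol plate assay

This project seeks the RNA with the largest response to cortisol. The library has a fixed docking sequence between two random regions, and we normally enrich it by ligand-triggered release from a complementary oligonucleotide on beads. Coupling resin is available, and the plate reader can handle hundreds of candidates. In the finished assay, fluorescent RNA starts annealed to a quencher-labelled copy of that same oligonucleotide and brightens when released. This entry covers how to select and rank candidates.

Use Capture-SELEX alone. A parallel column selection is worthwhile when seeking the strongest riboswitch in cells, where an RNA that hides its docking sequence may regulate very well yet be lost during capture. Here the finished sensor must anneal to the very oligonucleotide used for selection. An RNA that cannot dock would never be quenched, so losing it costs nothing.

1. Anneal the whole library to the capture oligonucleotide and wash the beads. This removes molecules that would give high background in the assay.
2. Incubate with buffer alone before adding cortisol. This measures spontaneous release, so that leakage is not mistaken for a response.
3. Elute for five minutes with roughly 100 µM cortisol and amplify the released RNA. Brief elution favours the prompt release that the sensor needs.
4. Repeat for about seven rounds, stopping once elution has clearly risen for two. Further rounds can let one sequence take over.
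5. Rank individual RNAs by fluorescence with cortisol divided by fluorescence without it. Check dose response and related steroids, because a large signal does not establish specificity.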